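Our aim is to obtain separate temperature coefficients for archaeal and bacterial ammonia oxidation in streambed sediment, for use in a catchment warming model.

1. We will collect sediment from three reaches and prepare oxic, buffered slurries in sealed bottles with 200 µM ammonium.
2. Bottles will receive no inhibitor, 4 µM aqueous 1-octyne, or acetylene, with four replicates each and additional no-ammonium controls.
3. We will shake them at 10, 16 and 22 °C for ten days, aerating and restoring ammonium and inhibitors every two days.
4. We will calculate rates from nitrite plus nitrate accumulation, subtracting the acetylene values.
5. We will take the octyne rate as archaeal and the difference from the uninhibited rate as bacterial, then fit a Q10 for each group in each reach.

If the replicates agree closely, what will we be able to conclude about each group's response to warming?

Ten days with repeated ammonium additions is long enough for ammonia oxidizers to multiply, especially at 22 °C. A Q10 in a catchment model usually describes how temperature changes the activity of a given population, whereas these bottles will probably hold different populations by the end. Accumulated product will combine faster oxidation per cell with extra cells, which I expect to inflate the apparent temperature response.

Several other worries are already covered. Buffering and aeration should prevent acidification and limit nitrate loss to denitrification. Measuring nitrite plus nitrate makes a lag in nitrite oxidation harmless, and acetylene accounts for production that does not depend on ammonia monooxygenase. But what shows that octyne actually stops the bacteria in these sediments? It is hydrophobic and may sorb to organic matter, and the resident strains may differ in sensitivity, so restoring a nominal 4 µM doesn't guarantee inhibition. If archaea did 5 percent of the work and a third of bacterial activity survived, most of the supposed archaeal rate would be bacterial. That escape could vary with reach and temperature, and every replicate would share it.

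Close agreement would therefore give you reproducible coefficients for octyne-resistant and octyne-sensitive nitrification, without establishing either group's response to warming.

I would fit rates to the early, linear part of accumulation to limit the effect of growth, then continue the bottles to day ten and compare bacterial amoA counts with starting values in every reach, temperature and treatment. Bacterial growth alongside nitrate production under octyne would indicate incomplete inhibition. Assign the coefficients to groups only where bacteria grow without inhibitor and octyne stops them as fully as acetylene does. Elsewhere, report that the resistant rate may include bacteria.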